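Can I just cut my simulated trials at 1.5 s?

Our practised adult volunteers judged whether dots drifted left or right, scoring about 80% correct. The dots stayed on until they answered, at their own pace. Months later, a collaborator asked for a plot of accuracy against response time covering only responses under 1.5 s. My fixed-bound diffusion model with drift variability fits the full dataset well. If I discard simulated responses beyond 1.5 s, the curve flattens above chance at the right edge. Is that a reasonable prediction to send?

Best answer: Yes, simple truncation is right for your case.

It becomes misleading when people work under a response window they can learn. Even without a penalty for missing it, they may accept less and less evidence as time runs out. They then miss very few trials, and their accuracy slides to roughly 50% at the deadline. Findings on this differ between labs, so anyone using such a window should check their own late accuracy and omissions.

Your volunteers, however, answered at their own pace. The 1.5 s limit was chosen months afterwards and cannot have affected their decisions. There is no reason to bend the curve down to chance there.

Simulate from the parameters you fitted to the full dataset, drop responses beyond 1.5 s from both the real and simulated trials, and calculate accuracy in identical time bins. Overlay the curves to confirm that they agree, and compare the fractions excluded. In the caption, describe those trials as slower responses left off the plot, since none of them was an omission.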